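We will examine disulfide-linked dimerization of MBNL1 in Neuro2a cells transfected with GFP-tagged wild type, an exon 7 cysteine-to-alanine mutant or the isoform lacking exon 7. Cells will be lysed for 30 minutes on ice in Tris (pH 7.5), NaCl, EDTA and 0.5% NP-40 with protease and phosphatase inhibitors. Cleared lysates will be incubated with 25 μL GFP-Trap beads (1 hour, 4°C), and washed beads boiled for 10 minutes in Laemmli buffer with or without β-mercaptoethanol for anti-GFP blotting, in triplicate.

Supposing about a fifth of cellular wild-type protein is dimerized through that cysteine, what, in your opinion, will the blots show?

Without β-mercaptoethanol, wild type should show a strong monomer at roughly 70 kDa and a weaker dimer near 140 kDa, carrying very roughly a fifth of the signal. The cysteine mutant and the isoform lacking exon 7 should run essentially as monomers. With reductant, all three should be monomeric.

Disulfides survive this reductant-free lysis and boiling in SDS, whereas noncovalent complexes separate. Could crowding on the beads create dimers? That requires tethered molecules to bring their cysteines together and oxidize, which should be slow during one cold hour at pH 7.5, with EDTA sequestering catalytic metals. A little extra linkage might shift the proportion, but would leave the expected band pattern intact.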